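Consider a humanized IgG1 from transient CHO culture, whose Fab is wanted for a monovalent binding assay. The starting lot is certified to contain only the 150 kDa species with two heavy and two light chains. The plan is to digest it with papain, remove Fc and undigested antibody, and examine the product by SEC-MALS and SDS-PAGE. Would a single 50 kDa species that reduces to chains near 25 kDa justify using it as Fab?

It would. Those readings are ambiguous when Fd (VH-CH1) and light chain are co-expressed, because certain humanized heavy chains emerge from transient CHO culture as Fab-sized, disulfide-linked homodimers. Such preparations need non-reduced intact LC-MS to establish pairing.

Here, however, the fragment is cut from IgG already verified to contain only correctly assembled molecules. Each heavy chain has its light chain before digestion begins, and papain simply releases the paired arms. Routine checks therefore suffice. Confirm removal of Fc and uncut IgG as usual, measure the concentration and proceed to the binding assay.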